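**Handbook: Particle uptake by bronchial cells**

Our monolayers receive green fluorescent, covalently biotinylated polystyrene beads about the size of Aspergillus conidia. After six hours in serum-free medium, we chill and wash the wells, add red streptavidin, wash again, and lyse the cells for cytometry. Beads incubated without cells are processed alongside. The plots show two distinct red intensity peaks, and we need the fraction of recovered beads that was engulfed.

Living conidia can stain weakly with calcofluor while outside epithelial cells, so their uptake needs scoring by confocal position. These particles are plastic, with no metabolism or germination for cells to suppress. Use the ordinary analysis.

1. Select green events, because every bead carries that color.
2. Set the red gate with the cell-free beads, because their biotin coating represents that of external beads.
3. Count red-negative beads as internal, because intact cells exclude streptavidin in the cold.
4. Report 100 × red-negative beads / recovered beads, because washing removes part of the dose.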